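An enzymologist would naturally assume that mutating a protease's catalytic residues removes only cleavage. In one membrane protease, those residues also bind and protect an uncut partner. Protection vanishes in the mutant and is wrongly attributed to cutting, as a different inactive mutant that still protects reveals.

A microbiologist might likewise assume that removing all calcium from spores removes only a germination signal. It probably removes a trace cofactor too, so the signal looks indispensable. The mechanisms differ, but in both cases a double loss is interpreted as a single one.

**Practice problem**

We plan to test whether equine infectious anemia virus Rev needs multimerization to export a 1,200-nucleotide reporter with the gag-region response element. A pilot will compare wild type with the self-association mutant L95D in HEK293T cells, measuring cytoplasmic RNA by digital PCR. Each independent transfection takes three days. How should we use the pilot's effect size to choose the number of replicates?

Before calculating, work out what that effect would contain.

| Intervention | Meant to remove | Also removes |
|---|---|---|
| Catalytic mutation | Cleavage | Protective binding |
| Calcium depletion | Germination signal | Probably a cofactor |
| Rev L95D | Multimerization | Nuclear localization |

The last entry is a known property of L95D, which is essentially inactive even on RNAs that tolerate poor multimerization. The pilot would show a huge effect and suggest very few replicates. Adding more would only make the overestimate more precise.

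Run the pilot with a mutant that reaches the nucleus: either L95D bearing a C-terminal SV40 nuclear localization signal, or the milder E109K, which localizes normally. Confirm this by staining. Include a Rev-dependent control of about 400 nucleotides, especially with the fusion, whose incomplete rescue lowers activity even on short RNAs. Then choose enough replicates to distinguish the reporter's deficit from that control's deficit. Do not reuse the estimate for other transcripts, because the requirement tends to strengthen as they lengthen.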